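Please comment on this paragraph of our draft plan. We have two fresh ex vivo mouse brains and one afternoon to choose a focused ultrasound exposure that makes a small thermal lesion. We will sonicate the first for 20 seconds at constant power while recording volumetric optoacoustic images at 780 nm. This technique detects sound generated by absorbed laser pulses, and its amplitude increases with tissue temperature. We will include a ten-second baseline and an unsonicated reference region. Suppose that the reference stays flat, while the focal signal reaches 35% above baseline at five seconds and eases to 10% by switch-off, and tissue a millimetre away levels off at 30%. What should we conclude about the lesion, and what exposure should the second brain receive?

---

Read as a thermometer, the focal trace says that the tissue heated for five seconds and then cooled, which would invite a longer or stronger exposure. However, power is constant, and heat spreads outward from the focus. Tissue a millimetre away stays at 30%, so a focus that had really cooled to 10% would be colder than the surroundings it is heating. Perfusion cannot remove heat from an excised brain, and laser or detector drift should have moved the reference.

Something other than temperature has therefore probably changed at the focus. The signal depends on how much light arrives, how much is absorbed, and how efficiently the tissue turns that energy into pressure. It tracks temperature only while the material stays otherwise the same. As brain coagulates, proteins denature, water redistributes and light scattering rises, which can lower the signal from tissue that is still hot, though results on this drop in brain are mixed across laboratories. The direction of this change varies between tissues, but a local reversal under steady heating fits it well. The neighbouring plateau then suggests warm tissue approaching thermal balance without the same transformation.

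Movement of the whole specimen should show as shifted image features and would probably disturb the reference. Bubbles could shield the focus, but would more likely give abrupt or erratic changes than a smooth decline. Coagulation remains the best explanation, although percentages alone cannot establish an absolute temperature.

On this reading, the lesion began at about five seconds, and the remaining fifteen added damage to an already altered core. Its radius is probably under a millimetre, though tissue beyond that may be injured without showing a reversal. Confidence is fairly high that a lesion formed and lower about its size. Cutting the first brain through the focus and looking for an opaque spot takes minutes, and is worth doing before the last specimen is used.

With that spot confirmed, the second brain should receive the same power, under the same starting conditions, for about six seconds, ending just after the focal signal turns downward.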